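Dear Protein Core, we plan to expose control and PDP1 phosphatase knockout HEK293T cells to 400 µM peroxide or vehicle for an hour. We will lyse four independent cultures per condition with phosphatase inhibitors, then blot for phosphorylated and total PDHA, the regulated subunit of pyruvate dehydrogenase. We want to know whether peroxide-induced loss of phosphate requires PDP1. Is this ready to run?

Phosphate loss during handling is the usual concern, but your inhibitors cover that.

I did pause over the blot, because a regulatory mark often stands in for function, and flatters it when something further along breaks. Here, peroxide can oxidise three cysteines in another subunit, DLAT, lowering activity even as inhibitory phosphate disappears. Reports are mixed, so anyone claiming activation should check activity directly.

That mistake requires an inference from phosphate to activity, however, and your question concerns the phosphate itself. DLAT may well become oxidised, but the blot will still show whether phosphorylation falls without PDP1.

Go ahead as planned. Divide phosphorylated by total PDHA, express each line relative to its own vehicle control, and compare the two responses.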